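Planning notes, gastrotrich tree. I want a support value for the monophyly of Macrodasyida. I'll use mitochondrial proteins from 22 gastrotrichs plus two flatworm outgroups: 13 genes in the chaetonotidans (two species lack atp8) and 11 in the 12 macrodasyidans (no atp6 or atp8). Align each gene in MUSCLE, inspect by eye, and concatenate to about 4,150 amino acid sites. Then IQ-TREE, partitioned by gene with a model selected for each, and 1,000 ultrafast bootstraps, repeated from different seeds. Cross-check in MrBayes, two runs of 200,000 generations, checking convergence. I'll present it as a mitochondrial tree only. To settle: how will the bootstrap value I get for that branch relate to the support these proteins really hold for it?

The bootstrap resamples alignment columns, so it reflects the evidence fairly provided the columns are homologous and each is entered once. Aligning and inspecting genes separately takes care of that, and about 4,150 sites is reasonable for 13 mitochondrial proteins with gaps.

Could the shared absence of atp6 and atp8 inflate support, given that it coincides with the group being tested? The absences would have to count as shared characters, but IQ-TREE and MrBayes treat them as unknown. Those two genes make up roughly 300 columns, about 7% of the matrix, and with no macrodasyidan sequences they say essentially nothing about this branch. The other eleven genes, sampled across both orders, will decide it. The two chaetonotidans without atp8 lose only about 50 sites each.

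Different seeds will reveal an unstable search, and converged MrBayes runs will show whether the branch holds under another method of inference, although posteriors often run higher. Ultrafast bootstraps are less conservative than standard ones, so the threshold for strong support is about 95. The genes share one inherited history, which suits a result presented as a mitochondrial tree.

The value should therefore be a fair measure of the support these proteins hold for Macrodasyida under the fitted models. I'll report it as obtained, reading a stable 95 or above as strong support.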